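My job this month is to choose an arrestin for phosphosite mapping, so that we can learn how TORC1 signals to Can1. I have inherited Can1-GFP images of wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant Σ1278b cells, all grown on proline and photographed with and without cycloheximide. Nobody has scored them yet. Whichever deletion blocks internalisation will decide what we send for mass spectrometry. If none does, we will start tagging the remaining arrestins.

These images cannot support that choice. Proline-grown cells given cycloheximide can take Can1 in with all three adaptors missing, so scoring them could send us after other arrestins and away from Bul1/2. That route is unexplained and thinly documented, though the triple-mutant images will let me check for it.

Before booking the spectrometer, I will regrow the panel at pH 6.1 with 10 mM ammonium sulfate as the only nitrogen source. Any auxotrophies need genetic complementation, because arginine exposes Can1 to Art1, and lysine and histidine may too. After galactose induction, I'll give 3% glucose for an hour, then 50 µg/mL cycloheximide for three hours. The drug lifts TORC1 activity above the ammonium baseline.

My readout will be mean membrane fluorescence divided by mean internal fluorescence, against untreated cells. If it falls in wild type and art1Δ but holds in bul1Δ bul2Δ, as I expect, Bul1 and Bul2 go forward for mapping. Should the mapping need a proline baseline, I'll use ammonium as the stimulus and verify the adaptor requirement in ypt6Δ cells.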